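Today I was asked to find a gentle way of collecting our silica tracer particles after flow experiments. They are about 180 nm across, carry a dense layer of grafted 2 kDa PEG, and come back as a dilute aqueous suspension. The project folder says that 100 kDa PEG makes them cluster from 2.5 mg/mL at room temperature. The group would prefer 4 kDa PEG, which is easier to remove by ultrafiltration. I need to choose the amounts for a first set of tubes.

My instinct is to raise the dose a fewfold, but that treats the particles as hard spheres. Their surface is a soft polymer layer. On similarly coated polystyrene, PEG of 2–8 kDa needs around 40–50 times the mass concentration of 100 kDa PEG. Small coils may slip into the layer, and its repulsion may hide their short-ranged attraction, although that explanation is untested.

My core material is different, and the factor has little evidence behind it even for polystyrene. PEG also adsorbs on exposed silica, so gaps in the coating could change the behaviour. I will use the factor to decide how high to search and let my own tubes establish the threshold.

First, 2.5 mg/mL multiplied by 40–50 gives 100–125 mg/mL. This is already a mass concentration, so I make no further adjustment for molecular weight. A series ending at 30 mg/mL could easily leave me thinking that the short polymer does nothing.

Second, I need enough stock strength to go well beyond that estimate. I will make 400 mg/mL, which reaches 200 mg/mL when mixed with an equal volume of particles.

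Third, I will set up final concentrations of 0, 20, 50, 75, 100, 125, 160 and 200 mg/mL. The low points cover the possibility that silica behaves differently. Every tube will have the particle concentration intended for real collections, since that affects onset, and will stay near 20 °C, since heating can encourage adsorption. I will add finer steps around the first positive tube, or use a larger proportion of stock if none responds.

Fourth, I will look for bulk separation and sediment, comparing each tube with the polymer-free one because silica can settle unaided.

Last, I will dilute the collected material below onset. It should redisperse if depletion is responsible. If it stays clumped, I will investigate bridging before adopting the procedure.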